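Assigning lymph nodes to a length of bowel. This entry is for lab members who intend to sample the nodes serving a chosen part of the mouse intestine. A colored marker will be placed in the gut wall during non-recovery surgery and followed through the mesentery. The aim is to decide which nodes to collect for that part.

1. Use AMI black Chinese calligraphy ink as supplied. This choice matters most, because it stays local in mouse gut and reaches the node within seconds. Evans blue and Chicago blue spread too widely to distinguish segments, and Pelikan India ink gives no visible drainage. We specify the brand because the ink evidence consists of qualitative observations on one of each sort.
2. Give isoflurane, with subcutaneous buprenorphine (0.1 mg/kg) and carprofen (5 mg/kg), for anesthesia and pain control.
3. Shave, sterilize and open up to 3 cm of midline. Keep the exposed gut on a wet cloth, moistening it every 2–5 minutes to prevent drying.
4. At 6×, advance a 29G needle horizontally, bevel up, so that it stays shallow, and inject 10 µl subserosally.
5. Look for a small pocket, which shows that the ink is in the wall. Reinject if there is none.
6. Follow the vessels and photograph at 1 minute to document the route.
7. Since pooling dilutes a local signal, collect each of the one or two marked nodes in its own tube.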